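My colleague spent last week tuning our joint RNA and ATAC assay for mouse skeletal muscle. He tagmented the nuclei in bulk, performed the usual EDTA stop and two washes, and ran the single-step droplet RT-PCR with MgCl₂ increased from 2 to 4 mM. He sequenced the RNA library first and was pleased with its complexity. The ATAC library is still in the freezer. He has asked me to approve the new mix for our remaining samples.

Approval should wait, because the ATAC fraction of reads in peaks has probably dropped. His cleanup likely left Tn5, which magnesium reactivates, and adapters that prime background amplification. RNA metrics would reveal neither.

He should keep 4 mM and repeat the run with 1 µM nonamplifiable decoy duplex to sequester Tn5, plus 0.5 µM 3′-blocked oligonucleotide complementary to the adapter. Both belong in the mix before droplets form, at those final concentrations. I would sign off once depth-matched controls show a peak fraction near that of 2 mM with his RNA improvement preserved.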